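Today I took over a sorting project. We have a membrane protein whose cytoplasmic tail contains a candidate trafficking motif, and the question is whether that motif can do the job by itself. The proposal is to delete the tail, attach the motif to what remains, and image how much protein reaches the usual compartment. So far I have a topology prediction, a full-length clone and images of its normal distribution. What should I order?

The choice that matters most is where I cut. The predicted end of the last helix looks natural, but the lysines or arginines just beyond it help position that helix in the membrane. That is the positive-inside rule. If I remove them and the protein stays in the endoplasmic reticulum (ER), I might dismiss a functional motif or declare the deleted domain essential.

So I will mark the helix boundary and find the first native basic residue after it. Assuming the cut removes it, I need to vary that residue and the motif independently. That means ordering a plain truncation, one with each addition, and one with both. If the double addition alone escapes, I have evidence that the junction was masking the motif.

A fifth construct will pair the motif with a neutral residue, in case extra distance is all it needs. Amphipathic helices and lipid anchors can go back separately, since restoring everything together would identify nothing. I will label the uncut terminus with a small epitope. A fluorescent protein at the junction could prop up a faulty truncation.

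After subtracting background, I will divide destination signal by total cell signal and take one mean per animal or independent culture. I want three benchmarks: the intact protein, an ER resident and a membrane protein with no targeting information. Beating the ER resident suggests export, whereas a targeting claim means beating the untargeted protein too.

If ours is a glycoprotein, endoglycosidase H resistance will check export, with PNGase F showing complete deglycosylation. My ratio alone could confuse ER with neighboring plasma membrane. Last, I will rerun constructs and benchmarks without the endogenous protein, which could be assisting delivery.

This is a cheap precaution drawn from partial rescue of a single receptor. If retention persists with the basic flank present, I will pursue other folding or export problems.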